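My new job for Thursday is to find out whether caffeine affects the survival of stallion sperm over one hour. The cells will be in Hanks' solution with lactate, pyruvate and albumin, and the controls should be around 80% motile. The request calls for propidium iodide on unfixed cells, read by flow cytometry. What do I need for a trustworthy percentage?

A quick run would undercount my living cells. Highly motile stallion sperm stained live in this medium read about 20–30 percentage points less viable than motile, likely because swimmers clump and get gated out. So I'll measure both on one control and look for clumps. If viability is clearly lower, I'll stain with LIVE/DEAD fixable red, fix in 2% paraformaldehyde, and disperse with 1% Triton X followed by Accumax dissociation solution. That leaves a gap of a few points at most. I'll recheck against motility, then prepare every caffeine tube that way.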